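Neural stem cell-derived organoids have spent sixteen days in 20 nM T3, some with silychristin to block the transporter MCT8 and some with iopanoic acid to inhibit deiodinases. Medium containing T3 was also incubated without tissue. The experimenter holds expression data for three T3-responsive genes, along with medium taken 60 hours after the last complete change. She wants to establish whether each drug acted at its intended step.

Follow the hormone. T3 enters cells, where deiodinases convert it to 3,3′-T2 and then to 3′-T1. Transcription responds to hormone reaching the nucleus, which need not track the amount processed. Other transporters may sustain signalling, and either drug given chronically can lift transcripts above T3 alone. That rise is unexplained, but it means blockade cannot be judged by falling expression.

Now let B be the T3 concentration remaining without tissue, which accounts for background losses, and let C be that remaining with tissue. The organoids removed B − C, giving:

Depletion = (B − C) / B = 1 − C/B.

Removal depends on entry and breakdown, so inhibiting either reduces depletion. This is the primary test, provided size and apoptosis measurements exclude tissue loss.

Separating the steps requires both products:

Share = T2 / (T2 + T1).

Restricting entry supplies less substrate but leaves onward conversion intact, so the share should barely move. Inhibiting deiodinases also slows conversion to T1, so T2 dominates. Experimental support is narrow, so she should verify both predictions against her T3-only wells.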